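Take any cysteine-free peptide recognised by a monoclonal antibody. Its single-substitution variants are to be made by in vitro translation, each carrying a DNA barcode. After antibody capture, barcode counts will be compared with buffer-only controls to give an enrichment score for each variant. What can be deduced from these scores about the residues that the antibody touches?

A hasty map would mark every drop as a contact and could include residues the antibody never touches. Counts depend on tag abundance, probe quality, presentation, recovery and binding. Buffer controls correct only the first, so one drop cannot isolate binding. Indeed, in PepSeq an introduced cysteine can lower enrichment even outside the epitope, and other flanking changes scatter scores widely. An essential contact, however, should suffer under many replacements. Therefore include flanking cysteine controls to check your own system, and call contacts only where several different substitutions agree, never from cysteine alone.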